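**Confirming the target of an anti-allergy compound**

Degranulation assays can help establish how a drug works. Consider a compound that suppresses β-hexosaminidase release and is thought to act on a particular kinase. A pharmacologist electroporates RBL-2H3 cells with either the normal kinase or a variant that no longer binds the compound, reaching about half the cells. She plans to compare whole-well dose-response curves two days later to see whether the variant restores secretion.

Treat all cultures with 0.6 mg/ml G418 for the second day after electroporation, following a first day without it. Each plasmid, controls included, must confer neomycin resistance in mammalian cells. This brief exposure can leave nearly nine in ten survivors expressing the construct, with no need for a stable line.

Otherwise, the untransfected half of each well remains fully sensitive to the compound, and even complete rescue looks partial. That could wrongly suggest a second target.

Begin with at least twice the customary cell number. After selection, rinse away dead cells, seed equal viable numbers and sensitize with IgE before adding compound and antigen. Divide supernatant activity by the sum of supernatant and lysate activities. Roughly a tenth of the cells will still lack the construct, so a small shortfall in rescue is expected.

Support for this schedule is narrow. Check it beforehand by flow cytometry of EGFP transfectants with and without G418, adjusting the dose if necessary. Selected controls should retain their responses to antigen and compound, with little spontaneous release.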